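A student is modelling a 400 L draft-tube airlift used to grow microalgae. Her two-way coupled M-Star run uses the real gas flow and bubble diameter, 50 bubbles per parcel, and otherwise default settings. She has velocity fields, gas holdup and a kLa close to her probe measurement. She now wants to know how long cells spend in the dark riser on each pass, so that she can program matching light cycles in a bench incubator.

**Question 1. Can she divide the riser's length by its simulated liquid velocity?**

Not yet. Each parcel of N bubbles pushes the liquid with N^n times one bubble's force, and M-Star has defaulted to a third-law coupling exponent of n = 0.5. Her 50 bubbles would push like seven. Expect roughly half the circulation speed, and therefore dark periods about twice as long as individual tracking would give.

**Question 2. Why is the good kLa no reassurance?**

Slow liquid retains bubbles longer, which adds interfacial area. Oxygen transfer can therefore look right while the velocity is badly wrong.

**Question 3. What should she do before programming the lights?**

She should check the exponent in her version, set it to 1 and rerun. At pilot scale, this should restore individual-bubble velocities. She should confirm that the surface stays stable and local gas fractions stay below one, then compare averaged velocity, holdup and kLa separately with an N = 1 run, scaled down if necessary. Once circulation and holdup also agree with measurements, she can calculate the dark period.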